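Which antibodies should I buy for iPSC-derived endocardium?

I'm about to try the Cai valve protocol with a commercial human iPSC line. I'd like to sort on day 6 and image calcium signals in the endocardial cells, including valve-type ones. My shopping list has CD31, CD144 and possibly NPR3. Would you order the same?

Add LEPR and CLDN5, and try collecting live CD144+ LEPR+ CLDN5− cells. LEPR RNA is enriched in fetal endocardium, including valves, whereas CLDN5 marks vessels. CD31 and CD144 alone will bring along this culture's CLDN5+ cells. Skip NPR3, whose transcript goes undetected in fetal valve endothelium.

The gate alone doesn't prove identity. Against both CLDN5+ cells and the total pool, look by qPCR for raised ADGRG6, ART4 and TMEM108 and reduced PDGFB, A2M and PREX2. If that holds, report the cells as endocardial-enriched, and reserve "valve-type" until you have confirmed valve genes.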